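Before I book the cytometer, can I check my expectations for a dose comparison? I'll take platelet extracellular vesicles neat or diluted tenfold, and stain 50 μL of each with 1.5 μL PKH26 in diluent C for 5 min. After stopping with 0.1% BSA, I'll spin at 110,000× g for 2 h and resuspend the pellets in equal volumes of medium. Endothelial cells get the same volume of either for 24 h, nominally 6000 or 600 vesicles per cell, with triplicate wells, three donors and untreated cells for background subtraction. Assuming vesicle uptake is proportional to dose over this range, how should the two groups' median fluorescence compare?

PKH26 is a lipophilic dye that inserts into membranes, but it also assembles into particles of its own, especially when it meets salt or protein. Those particles overlap vesicles in size, many of them pellet at 110,000× g, and endothelial cells take them up. So your BSA stop and spin won't leave you with only labelled vesicles.

Would there be enough to matter? Assuming the usual 1 mM stock, you're adding 1.5 nmol, or roughly 10^15 dye molecules, per tube. If a neat tube holds a few billion vesicles with a couple of hundred thousand lipids each, that is roughly as much dye as membrane lipid. The diluted tube gets the same dye with a tenth of the membrane. Plenty is left to aggregate, and the fewer vesicles there may also each be labelled more heavily. Both effects raise the low-dose signal relative to the high one.

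I'd therefore expect the medians to be much closer than tenfold, and possibly almost equal, even if vesicle uptake is perfectly proportional to dose. As an illustration, vesicle signals of 100 and 10, each with 100 from dye particles, would read as 200 and 110, which is less than twofold. You could easily mistake that for saturated uptake. Subtracting untreated cells only removes autofluorescence, and every donor and replicate would share the bias.

Before booking, I'd change the order. Stain one batch per donor, separate the vesicles from dye particles on a density gradient, recount them, and only then make the tenfold dilution. Take a dye-only tube through every step as well, because carried-over dye would now dilute along with the vesicles and mimic a good dose response. If that control sits near untreated cells, you can expect about a tenfold difference in background-subtracted medians.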